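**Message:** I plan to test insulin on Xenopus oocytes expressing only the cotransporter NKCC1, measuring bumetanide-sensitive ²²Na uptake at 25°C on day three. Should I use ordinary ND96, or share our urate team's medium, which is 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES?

**Reply:** When a response runs through a host's native receptor, bath composition can decide whether you see it. Your colleagues' recipe omits K⁺, which enlarges oocyte insulin responses, probably by strengthening signalling. That helps only if the transporter still works without external K⁺.

NKCC1 carries potassium inward together with sodium and chloride, so their medium would deprive it of a required substrate and cripple the uptake you want to study. ND96 supplies that substrate at 2 mM.

Use ordinary ND96. Compare insulin with vehicle, each with and without bumetanide, and treat water-injected oocytes identically to account for their own cotransporter. Keep uptake within its linear period.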